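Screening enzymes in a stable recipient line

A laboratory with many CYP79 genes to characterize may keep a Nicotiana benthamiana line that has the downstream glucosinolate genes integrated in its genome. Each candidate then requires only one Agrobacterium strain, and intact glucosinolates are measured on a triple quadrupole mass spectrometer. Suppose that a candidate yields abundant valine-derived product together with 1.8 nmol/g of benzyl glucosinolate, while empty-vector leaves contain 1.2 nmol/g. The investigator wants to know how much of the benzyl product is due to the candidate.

The customary calculation subtracts the empty-vector value and gives 0.6 nmol/g, but it assumes that host production carries on unchanged. An active CYP79 can abolish that production, so the answer may be too low by the whole background. Neither extra replicates nor a better spectrometer will correct this.

Include a third treatment, at the same strain dose, with an active CYP79 that does not accept phenylalanine. Tabulate all three unsubtracted means with their detection limits. If this enzyme lowers the benzyl signal, the background is not additive. Subtract only where it proves stable.

Otherwise, bound the contribution between max(0, M − B) and M, where M is the candidate mean and B is the empty-vector mean. Here that gives 0.6 to 1.8 nmol/g, ignoring sampling error and assuming that the candidate does not stimulate host production. Even when M equals B, the entire signal could be the enzyme's.

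Evidence for suppression is limited to highly active enzymes, and weaker ones may suppress less, so the third treatment is no substitute blank. Confirm borderline substrates by oxime assays in microsomes, and remember that a line with different downstream genes may give a different profile.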